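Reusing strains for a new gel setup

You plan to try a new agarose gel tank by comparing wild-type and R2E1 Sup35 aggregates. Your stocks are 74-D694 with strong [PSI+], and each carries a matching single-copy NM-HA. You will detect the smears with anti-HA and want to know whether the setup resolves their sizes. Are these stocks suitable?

Yes, they are. The concern with NM-HA arises for the deletion of residues 98–111, whose slight aggregate enlargement it hides, and new mutants should be sized without a tracer first. Your mutant is R2E1, which is known to retain its smaller aggregates with the fragment in this variant and background. Run equally loaded, unboiled lysates side by side and look for the R2E1 smear to migrate farther. If the smears do not separate, review sample handling and running conditions. Use your existing stocks and anti-HA antibody.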